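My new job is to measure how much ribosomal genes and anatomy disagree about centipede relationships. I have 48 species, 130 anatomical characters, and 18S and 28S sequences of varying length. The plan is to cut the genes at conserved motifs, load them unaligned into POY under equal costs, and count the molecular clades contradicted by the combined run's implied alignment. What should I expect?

That alignment will be built with help from the very evidence I'm comparing it against. Whenever one set of observations can be rearranged to improve a shared score, some of its disagreement gets absorbed in the rearranging. Here POY chooses alignment and tree together, so nucleotides can slide toward the anatomical tree, even under equal costs. I expect an alignment that agrees too well with anatomy, and I might dismiss real molecular clades as unsupported.

So I need to settle homology first wherever secondary structure allows. I'll align to structural templates, confirm stems by compensatory substitutions, and load the confident regions as prealigned, with gaps as a fifth state. Only ambiguous regions go in unaligned, each separately, with non-homologous helices kept apart. Since anatomy can still influence those, I'll measure disagreement from separate runs of the fixed sites, all molecular data, and anatomy.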